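Can I do anything to a cell without its noticing? Today's reading says that primary vascular cells express plasmids poorly, probably because they treat the DNA as an invader. Blocking two immune signaling enzymes for the first day improves expression severalfold.

Even preservation can backfire. Drugs that stop ribosomes are used to keep partner proteins in place for detection, yet harsh dosing can lose a partner's signal, probably because the stressed cell stops initiating translation. Both methods seem to stir up a response that then shapes the readout.

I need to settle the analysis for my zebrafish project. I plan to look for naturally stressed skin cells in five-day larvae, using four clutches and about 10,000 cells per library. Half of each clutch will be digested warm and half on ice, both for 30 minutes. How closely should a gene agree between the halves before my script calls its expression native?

That rule assumes one treatment leaves live cells unprovoked, when they may react to both. Protease is my foreign DNA, and ice is my ribosome drug. I couldn't have guessed the genes from those cases, but cold-digested larvae do transcribe heat shock genes, with a cold-specific program on top. My script could certify skin cells as naturally stressed when I had stressed them myself.

No cutoff for agreement will establish origin, so the data must record new synthesis. I'll put 10 mM 4-thiouridine in foil-wrapped digests, fix in 80% methanol, treat overnight with 10 mM iodoacetamide and quench with DTT. Unlabeled digests will give background conversions, and intact larvae labeled for 30 minutes will show which genes are briskly made anyway. The script will drop molecules with at least two T-to-C conversions, recluster without changing settings, and vary that threshold to test stability.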